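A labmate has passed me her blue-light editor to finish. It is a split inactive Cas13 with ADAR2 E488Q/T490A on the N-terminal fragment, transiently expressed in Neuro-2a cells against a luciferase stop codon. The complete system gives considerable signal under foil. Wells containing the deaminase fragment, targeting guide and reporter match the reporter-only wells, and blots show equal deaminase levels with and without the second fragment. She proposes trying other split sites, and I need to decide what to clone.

A hasty verdict would blame E488Q/T490A and replace it, probably giving up induced editing while leaving the real fault in place. That variant does deserve suspicion when the deaminase-bearing fragment raises reporter signal on its own. Overexpressed hyperactive ADAR2 can edit without recruitment, and moving the split would not cure that.

Her fragment, however, stays at baseline even with the targeting guide present. The blots show that this isn't due to lower expression. Neither unguided editing nor guide annealing alone is contributing noticeably on this reporter. The leak arrives with the second fragment, which points to the halves coming together in darkness.

So I'll follow her proposal. I'll clone several alternative split sites, holding the deaminase and guide constant, and measure each pair lit and unlit against the control luciferase. I'll select the best light-to-dark ratio among pairs that edit enough, then confirm by sequencing RT-PCR products. If every pair still leaks, I'll try a dimerizer with weaker binding in the dark.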